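Can identical treatment be unfair? Light-driven catalysts are often compared in a solvent rich in DMSO, which dissolves iridium complexes. But one contender, deazaflavin, oxidises DMSO and consequently decomposes sooner. It does much better in aqueous buffer. A condition chosen around one candidate can conceal what another is able to do.

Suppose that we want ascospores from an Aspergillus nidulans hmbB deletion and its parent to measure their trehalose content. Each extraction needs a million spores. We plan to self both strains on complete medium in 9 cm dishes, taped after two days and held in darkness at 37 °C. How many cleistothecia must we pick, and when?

The estimate assumes that a routine developed for wild type also serves a different strain. Here the tape is the solvent, and the mutant is the handicapped catalyst. Its cleistothecia will be barren or hold about a hundred spores, so each extraction would need ten thousand or more, and the project would appear hopeless.

Simply removing the tape is not enough, however. The mutant probably requires an intermediate shortage of oxygen, and makes normal-sized bodies when the unsealed agar is also deep. Pour 40–45 mL per dish for both strains, and pick from the colony perimeter. Budget roughly a hundred mutant cleistothecia per extraction at four weeks, with plenty of plates, since large ones are scarce. About ten might do at six weeks, but viability falls from under 0.1% to zero over that interval. Harvest at four, and report viability beside the trehalose values, because most of the mutant spores will not grow.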